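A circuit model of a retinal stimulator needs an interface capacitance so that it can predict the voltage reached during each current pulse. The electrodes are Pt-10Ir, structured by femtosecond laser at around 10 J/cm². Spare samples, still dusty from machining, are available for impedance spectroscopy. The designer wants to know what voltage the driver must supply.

Most people would first sonicate the samples in ethanol, then fit the capacitance C. But C scales with wetted area, and one minute can knock off 5–10 µm features without making the texture look broken. Since a pulse's capacitive voltage is approximately It/C, lost texture raises the voltage required.

Conserving area therefore favors a CO₂-snow jet, which stabilizes comparably while removing pieces up to 2–4 µm. Evidence is sparse, so image identical spots before and after, adopt the softest spray that lifts the dust, and then obtain C from a Randles fit.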